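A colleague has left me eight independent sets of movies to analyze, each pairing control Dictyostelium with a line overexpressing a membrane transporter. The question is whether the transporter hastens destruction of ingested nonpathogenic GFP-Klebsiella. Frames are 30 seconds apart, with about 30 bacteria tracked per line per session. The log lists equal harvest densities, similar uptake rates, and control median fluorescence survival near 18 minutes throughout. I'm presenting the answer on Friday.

The natural first move is to compare the survival curves as recorded, and here that is right. I would regrow cells more densely if controls finished in 3–5 minutes, as sparse cultures can, because acceleration would then be hard to see. These take 18 minutes, which leaves ample room. I'll draw Kaplan–Meier curves from engulfment, censor bacteria last seen glowing, and compute 100 × control area / transporter area over 0–75 minutes. With sessions as replicates, values reliably above 100 will mean faster destruction under these culture conditions.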